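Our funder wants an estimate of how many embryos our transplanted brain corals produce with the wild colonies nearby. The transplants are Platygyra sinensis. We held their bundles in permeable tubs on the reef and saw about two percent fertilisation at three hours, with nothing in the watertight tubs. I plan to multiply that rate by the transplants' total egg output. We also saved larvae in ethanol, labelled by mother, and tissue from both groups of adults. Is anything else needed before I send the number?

Please genotype those larvae first, because the true number could be zero. Platygyra can fertilise its own eggs, and a rate that low could come entirely from sperm packed in the same bundles. Your watertight tubs cannot rule this out. Selfing can lag by hours, though observations of this are few, so next time read the tubs at six hours too.

Type larvae and adults at several hundred filtered SNPs. Assign fathers with selfing enabled, including each mother as a candidate and allowing for errors and unsampled colonies. Confirm that larvae called selfed have only maternal alleles and roughly half her heterozygous loci.

Then multiply egg output by total fertilisation and by the fraction of genotyped larvae with wild fathers. That excludes both selfing and matings between transplants. If none of n larvae has a wild father, use 3/n as an approximate 95% upper limit on the fraction, noting that it is optimistic with few mothers.

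If the deadline comes first, tell the funder that your figure is an upper bound and could all be selfing.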